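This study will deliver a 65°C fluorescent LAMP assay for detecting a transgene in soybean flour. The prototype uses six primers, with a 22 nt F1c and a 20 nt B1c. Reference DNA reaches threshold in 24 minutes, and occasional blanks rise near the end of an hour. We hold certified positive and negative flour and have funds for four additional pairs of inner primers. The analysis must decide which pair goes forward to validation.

Rationale. Candidates close to the conventional 20-22 nt and Tm of 65°C could all miss the optimum, because stems of about 12-17 nt often give better speed or less background. Intramolecular folding probably keeps them more stable than calculated, and shorter primers may interact less. The budget will therefore go to a ladder that shortens both stems at once.

1. F2, B2, the outer primers and the loop primers will stay fixed.

2. Bases will be removed from the 5′ ends of both F1c and B1c, since shortening only one may leave more background.

3. Nearest-neighbor Tm will be computed for each stem alone. We will use one calculator throughout, as programs differ by several degrees.

4. The four targets will be roughly 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C, with AT-rich stems left longer. The lowest is included because some sets become clean only there. Going to about 10 nt risks slowing the reaction.

5. Complete FIP and BIP sequences will receive especially strict dimer checks, being the longest and most concentrated primers.

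6. All four pairs will run for 90 minutes with replicate positives and blanks. None will be skipped, because performance changes irregularly with length.

7. Each pair's worst blank will set its grade. From best to worst, the grades are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes.

8. The fastest pair within the best grade will advance, even if a dirtier pair is quicker. If none is clean, we will choose another target site.

9. Validation will use about 20 negatives and a dilution series in flour extract, since the ranges have narrow support and sensitivity may change. Doubtful products will go on a gel, where true products form ladders and false ones tend to smear.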